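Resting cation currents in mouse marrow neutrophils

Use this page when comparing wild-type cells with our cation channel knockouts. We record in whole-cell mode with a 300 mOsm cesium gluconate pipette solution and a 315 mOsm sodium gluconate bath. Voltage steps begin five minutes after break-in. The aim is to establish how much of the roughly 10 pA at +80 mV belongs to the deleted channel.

That five-minute wait lets dialysis activate the swelling-sensitive anion current, even at 315 mOsm. Gluconate carries it, inflating outward readings in both genotypes.

1. Compare the cation current with and without 100 µM NPPB under amphotericin perforation, because NPPB may affect it.
2. If it is unaffected, include NPPB throughout conventional recordings to suppress anion entry. Otherwise, stay with perforated patch, where the anion current barely develops.
3. Check the residual, since its size is poorly established. Substitute bath chloride, controlling free divalents and junction potentials. Larger outward currents indicate remaining contamination.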